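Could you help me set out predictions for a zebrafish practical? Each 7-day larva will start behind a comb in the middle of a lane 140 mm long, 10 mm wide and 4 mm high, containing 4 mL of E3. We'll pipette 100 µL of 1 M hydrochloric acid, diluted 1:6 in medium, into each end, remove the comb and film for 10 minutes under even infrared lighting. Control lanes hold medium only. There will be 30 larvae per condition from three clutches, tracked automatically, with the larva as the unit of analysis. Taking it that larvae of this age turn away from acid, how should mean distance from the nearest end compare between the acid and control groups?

The prediction depends on the ends staying more acidic than the middle. Each end receives about 17 µmol of acid, and since E3 has almost no buffering, complete mixing would bring the whole lane to roughly pH 2, leaving no refuge and injuring the larva.

However, the acid has 70 mm to travel, and diffusion moves it only a few millimetres in 10 minutes. Pipetting and the slightly denser solution creeping along the floor will carry it further, but the liquid is only about 3 mm deep, which slows such currents. My rough estimate is 20 to 30 mm from each end. One small larva stirs very little, so a broad central refuge should last through the recording. Pipette and lift the comb gently; a spare lane with pH indicator would show students where the boundary lies.

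Mean distance from the nearest end should therefore be greater in the acid group. Controls using the lane evenly would average 35 mm, somewhat less if they linger at the end walls. Acid-exposed larvae should turn back at the acidic zones and average roughly 45 to 50 mm, against a maximum of 70 mm.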